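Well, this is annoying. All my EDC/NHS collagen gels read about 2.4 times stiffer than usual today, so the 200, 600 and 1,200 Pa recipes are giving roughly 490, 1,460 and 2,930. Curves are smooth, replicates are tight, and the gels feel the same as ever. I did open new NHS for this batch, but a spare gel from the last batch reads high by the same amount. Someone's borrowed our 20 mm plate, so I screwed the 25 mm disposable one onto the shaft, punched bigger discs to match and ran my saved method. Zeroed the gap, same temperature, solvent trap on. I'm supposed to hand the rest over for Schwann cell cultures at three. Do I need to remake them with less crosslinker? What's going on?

Don't remake them. Your saved method is almost certainly still using the 20 mm geometry. For parallel plates, the modulus calculated from torque and angle depends on the inverse fourth power of the radius, so running a 25 mm plate as a 20 mm one inflates it by (25/20)^4, or 2.44.

Dividing your readings by 2.44 gives about 201, 598 and 1,200 Pa, right on target. The old gel reading equally high also clears the new NHS.

To confirm, open today's data file and look at the recorded plate diameter. If it says 20 mm, select or create the 25 mm disposable geometry, run the usual inertia calibration and mapping, zero the gap again and measure a spare disc. It should be back to its normal value. In the unlikely event that the file already says 25 mm, check that its stress and strain constants weren't copied from the old plate, then run a standard oil.

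Today's data are recoverable. Reprocess with the correct geometry if your software allows it, or divide both storage and loss moduli by 2.44. Tan delta is unaffected. The true strain was 25% higher than you set, which only matters if you were near the edge of the linear range.

Once you've seen the diameter mismatch, hand the gels over at three with their usual stiffness labels. Save a separate method with 25 mm in its name so the error doesn't happen in reverse when your plate comes back.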